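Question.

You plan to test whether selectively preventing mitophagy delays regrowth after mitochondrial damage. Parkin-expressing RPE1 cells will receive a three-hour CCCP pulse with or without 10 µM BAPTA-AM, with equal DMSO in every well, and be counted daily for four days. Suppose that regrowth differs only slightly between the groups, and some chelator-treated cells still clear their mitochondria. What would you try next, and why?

Model answer. Solvent toxicity is the obvious concern, but equal DMSO means that it cannot by itself explain a difference between groups.

The weaker point is that a drug is being trusted to disable just one of two linked processes. Drug effects can spread along such links, and the outcome then reflects both. Streptomycin, used to stop photosystem repair in leaves, also slows removal of a protective pigment, possibly because the enzyme responsible responds to the halted repair.

Here mitophagy is linked to general autophagy, which supplies its degradation machinery and also helps cells survive stress. Raising the dose might enlarge the growth delay, but a failure of all recycling could then be blamed on retained mitochondria.

I would therefore go down in dose. Even the routine 10 µM can suppress general autophagic flux in these cells, while 5 µM, on limited evidence, inhibits clearance less strongly and causes no detectable change in flux, though LC3 blotting could miss a small one. I would test vehicle, 2.5, 5 and 10 µM, with and without CCCP, treating paired wells with or without 200 nM bafilomycin A1 for two hours. Flux is the difference in normalised LC3-II. I would repeat the growth experiment at a dose that preserves flux and still reduces clearance, or abandon the chelator if none does.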